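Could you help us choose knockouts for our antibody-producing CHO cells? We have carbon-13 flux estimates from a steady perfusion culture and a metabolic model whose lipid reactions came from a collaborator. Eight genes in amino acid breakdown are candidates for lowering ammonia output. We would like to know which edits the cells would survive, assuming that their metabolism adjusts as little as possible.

I would measure that adjustment in metabolite turnover. Ordinary flux distances, whether linear or squared, depend on notation: doubling a lipid reaction's coefficients halves its flux, and such choices can reverse a survival prediction.

First, separate reversible reactions into nonnegative directions in the model and reference. Next, calculate each intracellular metabolite's turnover by summing coefficient times flux over the reactions producing it, which cancels the scaling. Then block each gene's reactions and minimize the summed absolute turnover changes from your perfusion reference, keeping steady state and bounds. Judge survival by biomass flux.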